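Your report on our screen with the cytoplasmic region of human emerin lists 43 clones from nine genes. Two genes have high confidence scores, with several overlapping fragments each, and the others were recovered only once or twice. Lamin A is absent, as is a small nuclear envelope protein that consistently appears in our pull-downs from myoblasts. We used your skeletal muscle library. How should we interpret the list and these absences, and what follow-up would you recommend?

The two high-confidence genes are your best leads, and neither absence argues against a real interaction. Independent overlapping fragments are good evidence of binding in yeast, and their shared region maps the likely binding site. The other seven are provisional, since rare clones can reflect either scarce transcripts or background.

Lamin A is an established emerin partner, so this is most likely a false negative. Suitable in-frame fragments may be scarce, or the fusions may fold or localize poorly.

If the small protein is membrane-anchored, it may bind emerin's C-terminal anchor, which the bait lacked, or its prey fusion may fold or localize poorly. It could also be underrepresented, because size selection loses short cDNAs and muscle tissue differs from myoblasts. Finally, pull-downs can capture indirect partners.

We recommend the following order:

1. Retest both leading preys against emerin, empty vector and an unrelated bait, adding any rare hits that are in frame and biologically plausible.
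2. Confirm them by co-IP or proximity ligation in myoblasts.
3. Test the lamin A tail, without its CaaX motif, directly against the bait, with BAF as a positive control. PCR on the library can check whether either missing gene is represented.
4. Compare full-length and anchorless emerin in pull-downs of the small protein. If that protein is also tail-anchored, test the pair by GAL4 two-hybrid as N-terminal fusions, with and without their anchors, using an unrelated tail-anchored nuclear envelope protein to control for stickiness. Intact tail-anchored pairs can give a signal that truncation erases, though emerin may not behave this way. If nothing grows, or it has another membrane topology, use split-ubiquitin with full-length proteins. If emerin's anchor is dispensable, test the small protein's soluble region pairwise.

A myoblast library screen is worthwhile mainly if you want additional partners specific to that stage.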